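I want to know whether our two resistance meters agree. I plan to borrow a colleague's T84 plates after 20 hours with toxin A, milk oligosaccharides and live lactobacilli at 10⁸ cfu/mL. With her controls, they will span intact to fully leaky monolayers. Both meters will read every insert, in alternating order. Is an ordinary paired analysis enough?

A heavy dose of a living treatment catches my eye, because populations that start large can reach their ceiling overnight without a supplement's help. This may partly explain why lactobacilli and oligosaccharides can cooperate near 10⁵ cfu/mL yet fail above 10⁷. Your colleague's treated wells may well be unprotected.

That could change your answer only if you were comparing treatments. You are comparing two readings of one insert, and any lost protection is the same for both meters.

Use the plates as they are. Subtract each meter's blank, plot each pair's difference against its mean, and report the bias and limits of agreement, using ratios if the differences grow with resistance.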